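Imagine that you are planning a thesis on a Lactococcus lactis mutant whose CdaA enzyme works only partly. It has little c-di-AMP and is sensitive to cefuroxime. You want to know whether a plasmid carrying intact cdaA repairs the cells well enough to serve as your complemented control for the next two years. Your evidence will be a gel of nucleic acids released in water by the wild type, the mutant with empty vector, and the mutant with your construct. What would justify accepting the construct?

Those bands come from cells that burst, and how many burst depends on both their genes and how they were grown. Raise this mutant with 0.05-0.2 M NaCl and fewer cells break in water afterward, even though you wash them first. Lower turgor may be the reason.

Now think about your decision. A working plasmid gives a faint lane, but so can salt. If you pamper the cultures until harvest, a useless construct can look much like the wild type.

So grow all three strains in unsalted broth containing, per liter, 13.3 grams each of yeast extract and glucose, and 10 milliliters of 0.1 molar K2HPO4. A salted mutant culture belongs only in a rescue control lane. Harvest equal amounts near an OD600 of 0.5, wash in magnesium-containing phosphate buffer and then its tenfold dilution, resuspend in pure water, and spin within a minute.

Expect a bright lane from the empty-vector mutant. If your construct's lane stays bright too, go back to the cloning. If it falls to the wild-type level after unsalted growth, accept the construct.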